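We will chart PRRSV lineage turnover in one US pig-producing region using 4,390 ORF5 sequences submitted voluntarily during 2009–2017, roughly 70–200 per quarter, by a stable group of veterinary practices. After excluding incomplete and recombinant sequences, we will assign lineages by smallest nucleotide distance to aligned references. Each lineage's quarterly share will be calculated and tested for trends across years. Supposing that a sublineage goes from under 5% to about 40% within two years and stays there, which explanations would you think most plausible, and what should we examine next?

ORF5 encodes GP5, a variable envelope protein targeted by antibodies. Assigning each sequence to its nearest reference works well when lineages are clearly separated, and the quarterly shares then describe the mix of viruses in herds that these practices investigate.

Submissions vary almost threefold, so could sampling effort create the rise? Sending more sequences raises counts, but leaves the expected shares unchanged. Even with 70 sequences, a 40% share has a rough 95% margin of 12 percentage points, somewhat more if farms submit repeatedly. To manufacture a lasting eightfold increase, submissions would have to shift heavily and permanently towards herds carrying that sublineage. With the same practices contributing throughout, that is unlikely. I would read this as real turnover.

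The most plausible explanation is that a newly introduced or locally evolved variant spread because existing herd immunity, from infection or vaccination, protected less well against it. Greater shedding or transmissibility could produce the same curve. So could entry into a well-connected production system, where movements of weaned pigs and gilts can spread a virus with no biological advantage. Adoption of a live vaccine would be a candidate if that sublineage contains a vaccine strain, which a sequence comparison will quickly settle.

Next, build a dated phylogeny that includes sequences from other regions, to distinguish one expanding introduction from repeated imports or local emergence. Map the earliest cases against pig movements, ownership and vaccination history. Then compare GP5 ectodomain residues and glycosylation sites with those of the declining lineages, and test for positive selection. Repeated displacement in unconnected, previously exposed herds would favour a biological advantage, whereas spread that follows transport routes would favour movement. Cross-neutralization assays and whole genomes from representative isolates would help separate immune escape from other fitness differences.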